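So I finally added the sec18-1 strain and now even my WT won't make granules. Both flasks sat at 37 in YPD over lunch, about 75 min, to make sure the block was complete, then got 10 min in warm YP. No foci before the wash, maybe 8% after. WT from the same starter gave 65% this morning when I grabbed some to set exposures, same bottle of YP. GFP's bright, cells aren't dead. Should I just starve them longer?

No, shorten the 37°C step. Those 75 minutes probably suppressed granules, perhaps by inducing chaperones, and sec18-1 blocks secretion within about 5 to 10 minutes anyway. Starving longer can miss granules, which may begin resolving by 30 minutes. The other suspect is culture density, since your WT has kept growing since morning.

Grow both strains at 25°C to an OD600 of 0.3 to 0.5, shift into prewarmed YPD for 10 minutes, then wash and starve for 10 minutes in YP, staying at 37°C because the block reverses on cooling.

Alongside, test WT unshifted and after 75 minutes at 37°C, matching the final ODs. If only the long shift fails, it's the prolonged heat. If all respond, suspect today's density or wash. If both shifts fail, try 5 minutes at 37°C or an hour at 33°C, starving at the same temperature and confirming that secretion is blocked. Judge sec18-1 only once shifted WT responds about as well as unshifted.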